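A water microbiologist would naturally assume that an isolate which grows without cysteine and fails the antibody-bead test isn't Legionella pneumophila. My reading says that some real ones do both, nobody knows why, and it takes PCR or mass spectrometry to recognise them.

Then there are antibodies to the kinase Akt's target motif. They also bind imperfect versions, so anyone listing only exact matches overlooks sites that contribute to a blot band. Both checklists exclude real members that look wrong.

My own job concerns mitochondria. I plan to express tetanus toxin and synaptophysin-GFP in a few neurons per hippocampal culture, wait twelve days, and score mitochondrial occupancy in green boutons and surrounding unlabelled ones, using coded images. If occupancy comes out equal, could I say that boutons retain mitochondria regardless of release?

I have a checklist too, with a single item, and it will miss whichever true cases show that item weakly. My imperfect match is a silenced bouton with too little reporter to see. Counting it as active would flatten any difference, so equality wouldn't establish my claim.

Because the toxin is an enzyme, many boutons can lack both VAMP2 and detectable GFP. Unlike a motif list, my cutoff can't be adjusted to catch them. I need controls that have never met toxin. I'll give sister cultures a reporter-only virus on the same day, match the labelling density, and compare green boutons in each, coverslip by coverslip.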